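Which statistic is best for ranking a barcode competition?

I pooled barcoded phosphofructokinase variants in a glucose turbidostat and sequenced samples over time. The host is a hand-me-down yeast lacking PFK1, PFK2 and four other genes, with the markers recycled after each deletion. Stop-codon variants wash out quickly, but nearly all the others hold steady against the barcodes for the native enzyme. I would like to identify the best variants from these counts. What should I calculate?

Calculate absolute growth rates first. Barcode frequencies cannot reveal a handicap that every cell shares, and a host defect that caps growth makes unequal enzymes look equally fit. Run the native rescue and the unedited parent separately in your turbidostat medium, with an empty-vector check in batch. At steady turbidity, growth rate equals dilution rate, which is flow divided by volume. If the rescue manages only a small fraction of the parent's rate, delete just PFK1 and PFK2 afresh with Cas9, confirm better rescue, and compete the entire library again.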